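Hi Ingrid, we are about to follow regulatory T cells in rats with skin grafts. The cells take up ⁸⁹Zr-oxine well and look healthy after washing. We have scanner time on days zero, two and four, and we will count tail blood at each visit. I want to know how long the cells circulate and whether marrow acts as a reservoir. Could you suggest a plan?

Build deferoxamine into the experiment. Otherwise, zirconium escaping from dead cells will exaggerate both circulation time and your marrow reservoir, and a free-isotope control would merely show the problem. The mouse regimen is 50 mg/kg into muscle, starting half an hour before transfer and continuing three times a day through the final scan. It clears most escaped metal, apparently sparing label inside living cells. Those doses are unoptimized, so pilot them in rats, check label retention in vitro, and leave one group unchelated for comparison. Deferiprone is the better choice only if you move to ⁶⁸Ga.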